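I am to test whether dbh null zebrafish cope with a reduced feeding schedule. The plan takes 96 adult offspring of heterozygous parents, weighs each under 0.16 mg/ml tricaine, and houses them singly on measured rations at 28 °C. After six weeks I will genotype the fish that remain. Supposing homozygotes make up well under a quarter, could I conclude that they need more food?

Competition from stronger siblings is the obvious objection, but fish housed alone can't steal each other's meals.

What bothers me is that the diet isn't the only treatment. Everyone also goes through a preparatory step whose safety was established in normal animals. If that step kills one genotype preferentially, a final head count will charge those deaths to whatever I meant to study.

For me, that step is the weighing. Adult dbh homozygotes often die after 0.16 mg/ml tricaine, although they grow up normally, and nobody knows why. I should begin with about 24, and could lose many before the diet has had any effect. I'd then be reporting a nutritional requirement on the strength of anesthetic deaths.

So I'll weigh every fish under 0.08 mg/ml, beginning with the first. That is 4 ml of buffered 4 mg/ml stock in 196 ml of system water. Homozygotes survive this for clipping, though the evidence is one laboratory's experience, so I'll keep exposures short and won't strengthen the bath for slow fish. I'll check them that evening and the next morning before changing rations, and I'll date and genotype every death.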